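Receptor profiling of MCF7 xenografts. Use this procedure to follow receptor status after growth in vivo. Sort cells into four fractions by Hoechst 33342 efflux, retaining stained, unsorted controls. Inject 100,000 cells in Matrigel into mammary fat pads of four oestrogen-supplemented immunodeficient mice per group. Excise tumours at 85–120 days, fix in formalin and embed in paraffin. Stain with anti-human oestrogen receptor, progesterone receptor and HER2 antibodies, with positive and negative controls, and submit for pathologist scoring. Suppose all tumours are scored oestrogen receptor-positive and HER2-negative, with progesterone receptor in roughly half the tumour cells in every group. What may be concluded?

Let's walk the cells through and ask what else each step does to them. Hoechst binds DNA and can be toxic, and the fractions that pump it out poorly retain the most. Together with sorting stress, that could change how many cells survive to found a tumour. It would matter for comparing tumour-forming ability, but here we are reading receptors in descendants three to four months later, long after the dye has been diluted away. To mislead us, it would have to impose the same lasting phenotype on every group, and the phenotype we see is the ordinary one for MCF7.

Next come the Matrigel and oestrogen. The matrix supports early engraftment and is remodelled long before harvest. Oestrogen keeps acting, and besides supporting growth it induces progesterone receptor. That probably contributes substantially to the staining, so our figure of one half belongs to supplemented conditions. All groups share those conditions, and the induction fits with functional oestrogen receptor signalling.

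Finally, formalin and paraffin processing can weaken epitopes. Could that manufacture the HER2 result? It would have to erase strong membrane staining in every tumour while sparing both nuclear receptors. With working controls and a line that lacks HER2 amplification, that is unlikely.

We can conclude that all four fractions and the unsorted cells produced tumours with the expected MCF7 profile: oestrogen receptor-positive, heterogeneously progesterone receptor-positive and HER2-negative. Efflux fraction made no detectable difference to that profile under these conditions. HER2-negative means no scored overexpression, so some protein may still be present. These endpoint stains don't tell us whether the fractions were identical at injection or differ in tumour-initiating capacity.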